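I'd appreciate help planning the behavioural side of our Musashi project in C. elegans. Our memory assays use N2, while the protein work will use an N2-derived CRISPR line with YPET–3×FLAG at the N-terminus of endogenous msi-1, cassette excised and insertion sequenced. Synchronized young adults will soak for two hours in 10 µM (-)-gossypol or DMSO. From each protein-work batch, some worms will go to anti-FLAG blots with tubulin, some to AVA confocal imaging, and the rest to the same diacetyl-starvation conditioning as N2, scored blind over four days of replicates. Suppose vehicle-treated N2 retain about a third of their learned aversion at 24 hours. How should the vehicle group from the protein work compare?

I'll start with what these worms carry that N2 doesn't, which is the tag. MSI-1 promotes forgetting, so if YPET–3×FLAG impaired it, I would expect normal learning followed by unusually strong retention at 24 hours. That would also leave less room for gossypol to act. The tag is bulky, FLAG is acidic, and the RNA-recognition motifs lie towards the N-terminal end, so the concern is reasonable.

However, those motifs fold as self-contained domains and don't rely on a free N terminus to bind RNA. YPET folds separately, and its weak tendency to dimerize should matter little at endogenous abundance. The gene keeps its own promoter and 3′ UTR, the cassette that could have interrupted expression is gone, and the insertion is sequenced. A clear memory change would probably need a substantial loss of activity, and I see no particular reason to expect one.

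Next I think about the handling. DMSO and two hours in liquid could alter feeding state or chemotaxis a little, but the N2 figure already includes that same soak. Lysis buffer, mounting anaesthetic and laser light would certainly matter, but they touch only the worms removed for blots and imaging. The behavioural animals are a separate portion, and YPET under room light is not a meaningful source of damage. I would just start conditioning them on the N2 schedule, so that they don't sit starving while the other samples are prepared.

I expect the tagged vehicle group to behave like vehicle-treated N2, with similar initial attraction and learning, and about a third of the learned aversion remaining at 24 hours. Your planned comparison will itself show whether the tag preserves forgetting, so I would go ahead as designed.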